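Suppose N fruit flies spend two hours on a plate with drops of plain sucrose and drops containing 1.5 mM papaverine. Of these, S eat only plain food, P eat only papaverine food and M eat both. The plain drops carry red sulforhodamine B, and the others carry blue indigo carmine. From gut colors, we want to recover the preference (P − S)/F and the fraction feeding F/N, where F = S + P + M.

Papaverine can diminish indigo carmine's visibility over time. If blue vanishes in a fraction f of its consumers, fP flies look unfed and fM look red. Measured preference becomes (P − S − fP − fM)/(F − fP), exaggerating avoidance, while participation drops to (F − fP)/N. Swapping dyes merely halves these errors.

The fading is known only qualitatively, so f is unavailable for correction. Instead, remove its cause by always putting sulforhodamine B with papaverine and indigo carmine with plain sucrose. Measure dye preference separately, and check fading by aging blue food with and without papaverine.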